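A flow cytometry control is meant to show where real antibody staining begins. Simply omitting the antibodies fails in marrow cultures rich in mast cells, which take up antibodies regardless of specificity, probably through their granules, and get counted as other cell types. Matched, irrelevant antibodies expose the error. Whenever a control omits a whole reagent, ordinary stickiness can pass for recognition.

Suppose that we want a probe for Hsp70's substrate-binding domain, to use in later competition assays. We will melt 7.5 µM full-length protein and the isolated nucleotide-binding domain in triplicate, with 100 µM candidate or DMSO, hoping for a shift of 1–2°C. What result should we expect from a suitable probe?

The DMSO well, like the antibody-free tube, omits everything the reagent brings, so any weak association counts as targeting. A suitable probe might shift only the full-length protein, but so can the detergent CHAPS. Exposed hydrophobic surface is probably the counterpart of the mast cell, and we could adopt a probe that has no site.

A small shift that vanishes with a domain therefore need not locate a pocket. Run 100 µM CHAPS on both constructs with matched DMSO. Laboratories report mixed results, and detergents can also lower melting temperatures, so measure your own background's size and direction. If the patterns match, the melts cannot establish a site. Adopt the probe only when an independent method, such as surface plasmon resonance, shows saturable binding with plausible stoichiometry.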